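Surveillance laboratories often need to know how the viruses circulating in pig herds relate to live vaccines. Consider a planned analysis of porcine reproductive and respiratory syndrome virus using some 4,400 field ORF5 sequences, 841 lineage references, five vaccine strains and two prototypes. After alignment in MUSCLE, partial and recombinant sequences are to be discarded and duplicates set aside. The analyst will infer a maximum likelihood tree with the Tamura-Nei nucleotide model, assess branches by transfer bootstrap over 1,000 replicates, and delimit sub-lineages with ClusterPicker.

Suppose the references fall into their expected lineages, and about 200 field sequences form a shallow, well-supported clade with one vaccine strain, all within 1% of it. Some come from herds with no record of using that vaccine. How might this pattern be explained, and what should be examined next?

If calling this clade vaccine-derived proved wrong despite good references and support, I would look first at what was never sequenced. ORF5 is only about 4% of the genome, so a recombinant with a vaccine ORF5 and a field backbone would pass your screen. That is plausible for some members, but would not undo the origin of their ORF5. Surviving descendants of the vaccine's wild parent are another possibility, although years of circulation should have taken them well beyond 1%.

Could using nucleotides rather than amino acids have created the grouping? That is very unlikely. These sequences differ from the vaccine at no more than about six of roughly 600 bases, so their proteins must also be very similar. Translation would mainly discard useful resolution.

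The likeliest explanation is live vaccine virus and its recent descendants, recovered from vaccinated pigs and reaching other herds through pig movements, transport or local spread. Incomplete records may explain some cases. Next, check vaccination histories in those herds and their suppliers, and compare sampling dates with the vaccine's introduction, movement records and nearby use. Then sequence whole genomes from fresh samples, prioritising unvaccinated or clinically affected herds, since ORF5 alone cannot establish reversion to virulence.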